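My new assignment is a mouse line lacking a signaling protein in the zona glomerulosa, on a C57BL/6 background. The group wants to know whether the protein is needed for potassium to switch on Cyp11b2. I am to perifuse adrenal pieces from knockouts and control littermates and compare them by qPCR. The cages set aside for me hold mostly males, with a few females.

I can only see a lost response if the controls have one. Moving from 3 to 5 mM K+ for 90 minutes roughly doubles this transcript in female tissue, but I expect no detectable change in male tissue. Using these cages as they stand could make an essential protein look dispensable, so I need about six eight-week-old females per genotype to start.

I will keep the overnight potassium-deficient diet, though its benefit is unproven. Each mouse will supply one stimulated gland and one held at 3 mM. Their difference in reference-normalized Ct, stimulated minus unstimulated, is the ΔΔCt that I will compare between genotypes. Control females go first, and I want to see about −1 before I use any knockouts.

Any males get their own analysis. Even a gene's effect can depend on sex, as calcineurin's role in aldosterone production appears to. Since the case for male unresponsiveness is not firmly established, I can try stronger or longer stimulation in control males, with females confirming that the rig works.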